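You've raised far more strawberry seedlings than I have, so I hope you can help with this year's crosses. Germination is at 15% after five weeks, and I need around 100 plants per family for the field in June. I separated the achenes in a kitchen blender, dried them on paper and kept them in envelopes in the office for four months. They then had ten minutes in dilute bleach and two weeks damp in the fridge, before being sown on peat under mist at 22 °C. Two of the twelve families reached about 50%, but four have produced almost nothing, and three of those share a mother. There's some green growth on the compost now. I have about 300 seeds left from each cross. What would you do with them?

I'd scarify the remaining seed with sulphuric acid, trying a small batch first. The likeliest problem is dormancy imposed by the hard achene wall, which varies greatly between families, and brief bleach and two weeks' chilling often won't overcome it. Four months in envelopes should have done little harm.

First, soak 20 seeds per family overnight and cut them under a lens. Plump white embryos point to dormancy, empty or shrivelled ones to poor seed set, and chipped achenes to blender damage. Look hardest at the three sharing a mother, since the wall is her tissue and she could be giving either tough or empty seed. No treatment will rescue empties.

Treat 30 dry seeds per family in concentrated acid for ten minutes, in a fume hood with face protection and acid-resistant gloves. Drain, tip them into plenty of iced water, then rinse in bicarbonate solution and fresh water. Sow alongside 30 untreated seeds on damp filter paper, in the light at 20 to 24 °C. You should see a difference in two to three weeks.

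On the same day, put 100 per family into damp chilling at 2 to 4 °C for eight to twelve weeks as insurance, keeping the remaining 120 dry for acid if it works. Without a fume hood, nick soaked achenes with a scalpel at the broad end, away from the root tip, which is slow but effective. Allow ten to twelve weeks from sowing to planting, so sow by mid-March.

The green growth is probably algae, which suggests the peat is too wet. Take the trays off mist, water from below and keep them, as stragglers can come for months. Surface sow new seed on fresh, fine compost under a vented lid.

You need roughly 40% of the remaining seed to make plants, less whatever you already have. If that mother's seed is empty, plant more of the good families and remake her crosses using her as the pollen parent, provided her pollen is good.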